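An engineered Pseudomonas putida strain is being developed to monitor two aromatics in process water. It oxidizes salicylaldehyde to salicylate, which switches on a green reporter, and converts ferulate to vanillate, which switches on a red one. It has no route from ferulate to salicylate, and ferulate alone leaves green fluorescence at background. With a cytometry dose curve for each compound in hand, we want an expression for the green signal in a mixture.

Measure the mixture itself, alongside cultures given neither compound and each alone, at unsaturated doses. The reason follows from how the signal arises.

Call salicylaldehyde A and ferulate B. Unfed cells show a background, so F_none = b. Conversion of A adds a response s, giving F_A = b + s. Any signal from B adds c, giving F_B = b + c.

However, s depends on uptake, enzyme levels and physiology, which B can change without ever becoming salicylate. Let B multiply s by E, so that F_AB = b + c + Es. Subtracting and dividing gives:

E = (F_AB − F_B)/(F_A − F_none).

E appears only in the mixture's equation. Finding c = 0 therefore says nothing about it, because without A there is no response to amplify.

Independence predicts E = 1, and enhancement gives more. The algebra cannot say which holds here, so judge E against biological replicates. If it deviates, titrate B downward, delete any enzyme linking the pathways, repeat all four conditions and recalibrate both reporters.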